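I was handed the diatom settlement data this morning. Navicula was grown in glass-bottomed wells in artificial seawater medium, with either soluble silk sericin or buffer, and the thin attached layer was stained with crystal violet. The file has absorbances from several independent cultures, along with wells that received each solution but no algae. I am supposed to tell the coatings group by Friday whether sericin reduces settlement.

The natural first move is to subtract sericin-only wells from sericin cultures. But protein may stain more without cells, so I could manufacture inhibition that way. I don't know whether that happens on glass, so I'll plot all four groups raw and look for sterile wells outstaining their cultures.

Either way, I'll subtract the algae-free buffer reading from both cultures and compare them across runs. Sericin-only minus buffer-only gets reported separately as interference. If that is large enough to conceal a reduction, I'll ask for microscope counts.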